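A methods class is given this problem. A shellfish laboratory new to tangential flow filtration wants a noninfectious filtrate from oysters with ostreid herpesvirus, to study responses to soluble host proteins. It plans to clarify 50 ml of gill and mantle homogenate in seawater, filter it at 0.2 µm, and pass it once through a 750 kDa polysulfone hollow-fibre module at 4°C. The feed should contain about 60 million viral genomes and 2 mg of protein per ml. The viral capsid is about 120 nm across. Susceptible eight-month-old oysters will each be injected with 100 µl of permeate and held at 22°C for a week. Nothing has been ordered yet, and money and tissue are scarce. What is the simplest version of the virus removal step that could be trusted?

Start with how much removal you need. Each injection corresponds to 60 million genomes per ml × 0.1 ml = 6 million genomes before filtration. Even 99.99% removal leaves 6 million × 0.0001 = 600. Not every genome is infectious, but injection into susceptible young oysters at 22°C favours replication, so slight leakage could masquerade as a response to host proteins.

Could the other steps cover a leak? The 0.2 µm filter will pass much of the virus, and cold tends to preserve it. Loss of the envelope might inactivate some particles, but not dependably. Everything therefore rests on the module.

A 120 nm capsid should be larger than its typical pores. However, 750 kDa is a nominal rating that does not specify the largest pores or exclude flaws in fibres and seals. The module could concentrate virus very well and still yield infectious permeate.

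A second pass would help, but costs material in tubing and relies on the same unmeasured retention. A 100 kDa membrane would sacrifice more proteins while remaining nominally rated. Heat or ultraviolet treatment could alter the proteins you want to study. Since nothing is ordered, you can instead buy a filter made for virus removal and avoid the tangential flow rig. Its main drawback is possible clogging, although your load is only 50 ml × 2 mg per ml = 100 mg of protein.

I would clarify, filter at 0.2 µm, and make one pass through a small, disposable, integrity-tested 20 nm virus-retentive filter, using its specified prefilter and pressure. I am fairly confident this will remove infectivity and pass most small and medium proteins, though large complexes may be lost.

Before the main experiment, inject a small, separately housed group with the filtrate, alongside seawater and feed controls. Require no viral DNA increase by qPCR in tissues sampled early and through two weeks, since survival alone could conceal infection.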